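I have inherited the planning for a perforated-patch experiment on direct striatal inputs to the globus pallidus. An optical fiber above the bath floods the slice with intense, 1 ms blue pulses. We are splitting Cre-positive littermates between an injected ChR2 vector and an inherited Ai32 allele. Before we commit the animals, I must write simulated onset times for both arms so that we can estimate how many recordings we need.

My simulation needs two independent settings, the mean onset and the spread between sweeps. The easy shortcut would be to multiply all the viral onset times by some factor to get the Ai32 arm. That would stretch the spread as well, and I would end up planning around a jitter effect I have little reason to expect.

I'll add a constant instead: L(reporter) = L(virus) + c. Axons with less ChR2 should fire later, yet under intense light they should do so consistently. Both arms therefore get the same small within-cell standard deviation. I'll take that value and c from pilot cells recorded under identical conditions.

For real and simulated cells alike, I'll calculate the mean and standard deviation of single-sweep onsets and run a separate Mann–Whitney test on each. The latency shift will set the sample size, and I'll report a confidence interval for the jitter difference.

I am extrapolating from thin evidence in another pathway. If the pilots show failures or scattered onsets, I'll vary the light power before trusting my settings.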